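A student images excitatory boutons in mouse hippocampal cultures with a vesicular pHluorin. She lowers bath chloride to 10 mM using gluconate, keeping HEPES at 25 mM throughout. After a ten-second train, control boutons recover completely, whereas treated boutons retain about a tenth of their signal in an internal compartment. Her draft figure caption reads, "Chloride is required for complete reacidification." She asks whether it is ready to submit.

Question 1: Does holding HEPES constant justify her caption?

Answer: No. Removing chloride can make the endpoint sensitive to trapped buffer that control vesicles readily overcome.

Question 2: What should she run next?

Answer: She should cross chloride, gluconate and methanesulfonate with 5 and 25 mM HEPES, measuring plateaus and, during a post-stimulus acid quench, acidification rates. Existing evidence is thin, making her own check important.

Question 3: What can she claim if reduced HEPES or methanesulfonate abolishes the plateau, but acidification stays slow?

Answer: Chloride accelerates acidification, while the incomplete recovery depends on buffering.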